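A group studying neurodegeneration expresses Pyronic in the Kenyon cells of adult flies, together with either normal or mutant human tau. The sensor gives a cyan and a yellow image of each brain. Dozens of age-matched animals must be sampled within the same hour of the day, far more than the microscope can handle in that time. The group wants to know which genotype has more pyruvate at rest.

Start with what the microscope detects. Pyruvate binding shifts Pyronic into a conformation with less FRET. If a fraction f is bound, R = YFP/CFP falls as f rises.

The light therefore reports the sensor's shape. Fixation may release pyruvate, but if it preserves some of that shape distribution, the information remains. As a simple model, write R(fixed) ≈ a + b × R(live). With identical processing, a cancels between genotypes, leaving ΔR(fixed) ≈ b × ΔR(live). Any positive b preserves the direction. Because b is unknown, concentrations cannot be recovered.

This mechanism is tentative and the evidence limited, but differences do survive in adult mushroom bodies, so the slow live queue is unnecessary.

Dissect in PBS with short, equal delays, and fix in ice-cold 4% paraformaldehyde for one duration between 30 and 45 minutes. Rinse, mount identically, excite near 458 nm and unmix the background. Compare one R per brain for each lobe, reading higher R as less pyruvate. To check that b is positive, confirm that bathing brains in pyruvate before fixation lowers R.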